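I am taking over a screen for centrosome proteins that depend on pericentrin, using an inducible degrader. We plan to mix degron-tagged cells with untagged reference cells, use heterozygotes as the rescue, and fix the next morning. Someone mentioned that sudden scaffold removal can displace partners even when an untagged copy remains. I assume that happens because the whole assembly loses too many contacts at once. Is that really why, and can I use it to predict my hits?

I must fix immediately after rapid depletion, then an hour later. In fly wings, cleaving Dishevelled releases Prickle, which regains membranes within an hour; nulls show no release. Mitochondrial trapping releases it despite untagged Dishevelled, and in distal neighbors too. My lost-contacts explanation is plausible, but induction heat could also be required, so I can't predict pericentrin's behavior from it. I'll pilot several partners in heterozygous patches and cells on every side, with uninduced, drug-only and degrader-without-target controls. If partners move in heterozygotes, I'll drop that rescue, and if neighbors respond, I'll use separate reference wells.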